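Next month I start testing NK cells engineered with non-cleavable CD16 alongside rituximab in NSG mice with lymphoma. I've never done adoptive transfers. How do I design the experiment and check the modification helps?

The key comparison is non-cleavable versus wild-type CD16 NK cells, matched for donor, 158 allotype and expression. Test each with and without rituximab, plus rituximab-only and untreated groups, using eight to ten mice each.

Inject 100,000 Raji-luciferase cells intravenously and randomise by imaging on day three. Give 5 to 10 million washed NK cells in 200 µL PBS slowly by tail vein, weekly for three weeks, with IL-2 or IL-15 support. Pilot rituximab at 10 to 100 µg first, since too much masks any benefit, and practise the injections.

Beforehand, confirm CD16 survives PMA stimulation. In mice, follow bioluminescence, survival, NK counts and CD16 retention, watching for hindlimb paralysis. Check retention on blood NK cells, since internalisation or reduced synthesis might lower CD16 within tumours even without cleavage. The modification helps if rituximab adds more benefit with non-cleavable than wild-type cells, ideally across two or three donors.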